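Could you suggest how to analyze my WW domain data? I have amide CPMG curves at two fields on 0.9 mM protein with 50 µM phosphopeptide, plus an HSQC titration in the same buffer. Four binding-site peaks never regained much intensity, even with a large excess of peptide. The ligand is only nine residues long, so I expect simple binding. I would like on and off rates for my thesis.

The standard fit floats the bound fraction and shares one R2 between states, which fails if the complex switches conformations. Even short peptides can do this, and your four weak peaks suggest it. The extra relaxation drives the fitted fraction down, so Kd can come out ten times too high despite correct |Δω|.

Instead, hold the fraction at pB = [S − √(S² − 4PL)]/(2P), with P = 900 µM, L = 50 µM and S = P + L + your titration Kd. Let each state have its own R2. Then koff = (1 − pB)kex and kon = koff/Kd. The typical bias is unknown, so report the standard fit alongside.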